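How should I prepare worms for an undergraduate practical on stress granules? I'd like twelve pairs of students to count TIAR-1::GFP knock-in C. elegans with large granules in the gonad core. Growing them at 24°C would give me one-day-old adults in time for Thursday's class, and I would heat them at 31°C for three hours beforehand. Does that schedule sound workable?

The spots your students will count form when heat drives TIAR-1 into granules, and the core's response depends strongly on rearing temperature. Grow the worms at 24°C and a pair examining ten may find no large core granules at all. Grow them at 20°C and about nine should have them. Oocytes can show spots either way, so those make a misleading pre-class check.

End the shock just as imaging begins, because granules disperse within roughly four hours at 20°C. Above all, start your cultures earlier and keep them at 20°C from hatching.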